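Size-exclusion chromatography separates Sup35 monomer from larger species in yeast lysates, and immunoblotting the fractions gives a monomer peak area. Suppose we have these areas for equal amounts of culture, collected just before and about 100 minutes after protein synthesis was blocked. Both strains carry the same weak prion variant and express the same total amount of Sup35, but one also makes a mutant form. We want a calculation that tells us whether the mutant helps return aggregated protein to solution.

The usual test asks whether the monomer peak grows, which wrongly assumes that it would otherwise stay constant. Without synthesis, and neglecting degradation, monomer S follows

dS/dt = release − k × ends × S,

where k is the conversion rate constant. Integrating and dividing by the starting amount gives

R = S(after)/S(before) = 1 + (total released − total captured)/S(before).

In weak variants, capture exceeds release, so wild-type R lies below 1. A mutant with R near 1 may therefore have substantial extra release. The first requirement is R(mutant) > R(wild type).

Reduced capture could also satisfy that inequality. To separate the explanations, split each culture between cycloheximide alone and cycloheximide with 3 mM guanidine hydrochloride. Inhibiting Hsp104 suppresses release, so monomer that can still be captured will decline again, whereas monomer unable to incorporate will remain. The second requirement is R(mutant with guanidine) < R(mutant).

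Require statistical support for both, using at least five replicates, and include guanidine-treated wild type to gauge general effects. Because R merges two flows, it cannot supply a release rate.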